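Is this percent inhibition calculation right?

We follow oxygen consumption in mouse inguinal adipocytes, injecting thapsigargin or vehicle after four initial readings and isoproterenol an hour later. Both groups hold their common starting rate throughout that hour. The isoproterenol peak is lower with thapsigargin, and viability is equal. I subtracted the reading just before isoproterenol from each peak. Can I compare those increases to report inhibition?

Best answer: Yes. Use the group means to calculate 100 × (1 − treated increase / vehicle increase).

That subtraction misleads when an inhibitor raises resting respiration, because the higher starting point shrinks the increase even if the peak stays the same. Your cells held their starting rate for the whole hour, so the baselines before and after the drug give the same answer. The smaller increase reflects a real fall in stimulated respiration. Report it as the thapsigargin-sensitive share of the response, with the full traces alongside.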